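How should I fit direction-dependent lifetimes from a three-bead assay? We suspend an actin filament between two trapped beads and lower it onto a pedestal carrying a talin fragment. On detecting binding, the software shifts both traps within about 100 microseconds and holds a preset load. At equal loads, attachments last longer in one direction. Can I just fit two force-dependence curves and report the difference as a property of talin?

Repeat the measurement with slow ramps on the same preparation before fitting anything. Your comparison assumes that only the final load matters, but that shift can load the bond at thousands of piconewtons per second. Such jumps can produce an asymmetry that gentle pulling does not.

Park both traps and sweep the pedestal along the filament, choosing speed times the dumbbell's combined stiffness to give about 5–6 pN/s. Accept only attachments that start at zero net load on the fragment. Fit a line to the final 200 ms before each rupture to obtain the real loading rate r(F), since compliant links reduce it. For each direction, compute k(F) = r(F)p(F)/S(F), with p the rupture-force probability density and S the fraction still bound. Bootstrap the intervals and compare the force distributions by Kolmogorov–Smirnov test.

Now overlay your existing rates, direction by direction. If they agree, go ahead with your fits. Otherwise, call the asymmetry protocol dependent and vary the rise time. The effect is established only for one dynein fragment, and the spike is only a suspected cause, so talin needs its own check.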